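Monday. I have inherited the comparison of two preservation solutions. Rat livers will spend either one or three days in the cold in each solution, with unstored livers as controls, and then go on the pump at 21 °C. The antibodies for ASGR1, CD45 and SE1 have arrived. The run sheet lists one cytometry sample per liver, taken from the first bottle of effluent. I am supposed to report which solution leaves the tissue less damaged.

What would a low hepatocyte reading in that bottle tell me? It could mean good protection, but it could also mean injury so severe that intact hepatocytes have yet to appear. Three-day livers can read far below one-day livers at that stage. Whether the cells lyse in storage or need sustained flow to detach is unsettled, but either way I could recommend the worse solution.

I need a sample that covers the later release, so I am changing the sheet. After diverting 100 ml, I will recirculate about 400 ml for three hours under identical pressure limits and collect it, well mixed, before rinsing. Within the hour I will spin it at 200 g and stain. My score is the percentage of whole nucleated cells that are ASGR1-positive and negative for both CD45 and SE1. Absolute counts go beside it, since total shedding can drop with injury.

This readout has little validation behind it. Before naming a winner, I want the higher-scoring groups to show more AST, less bile and lower oxygen uptake.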